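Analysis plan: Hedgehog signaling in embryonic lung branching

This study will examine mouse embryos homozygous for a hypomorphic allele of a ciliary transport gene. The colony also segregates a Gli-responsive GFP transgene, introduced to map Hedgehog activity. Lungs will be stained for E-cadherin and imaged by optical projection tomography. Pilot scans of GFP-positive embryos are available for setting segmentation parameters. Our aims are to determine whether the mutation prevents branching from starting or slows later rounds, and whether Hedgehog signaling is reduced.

The usual analysis would compare GFP-positive mutants with GFP-positive controls, which assumes that the transgene affects both equally. A reporter tolerated by normal tissue can push a hypomorph past a threshold, making a process that merely stalls appear never to start. It is unknown whether this transgene does so, and normal controls cannot tell us. We will therefore retain the GFP-negative embryos.

1. We will collect stage-matched wild-type and mutant littermates, each with and without the transgene, and document its regulatory elements and insertion site.

2. A blinded observer will use only E-cadherin and morphology to score the presence of secondary buds, tip number, and lung volume.

3. Before interpreting any GFP signal, we will estimate the following for each outcome, with a confidence interval that accounts for litter: interaction = (mutant with reporter − control with reporter) − (mutant without reporter − control without reporter). A clear departure from zero will mark the reporter chromosome as a modifier, without distinguishing construct, insertion, and linked background effects.

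4. The primary diagnosis will come from reporter-free embryos. Secondary buds followed by too few later tips will count as successful initiation with impaired progression.

5. Signaling will be measured through endogenous Gli1 and Ptch1 transcripts in reporter-free lungs. If these are unchanged, we will examine other branching pathways, applying the same check to any new reporter.

6. We will relate severity to lung size, mitotic counts, and apoptosis, and inhibit apoptosis in explants to test its contribution. Conclusions will be limited to this degree of gene loss.

7. We will seek confirmation with an independent allele and transgenic rescue.

GFP maps will be accepted only if mutant severity is closely similar in carriers and noncarriers, and enough branching remains for worsening to have been detectable.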